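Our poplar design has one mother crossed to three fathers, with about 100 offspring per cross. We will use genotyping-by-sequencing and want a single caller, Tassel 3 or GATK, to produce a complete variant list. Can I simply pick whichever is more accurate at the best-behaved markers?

No, because that skips apparently monomorphic sites, where Tassel 3 can give about 30 times GATK's spurious SNPs in cassava. Check poplar one cross at a time.

Remove fixed non-reference sites. Assign parental types by heterozygous fraction: AA×AA below 0.2, AA×aa above 0.8, and otherwise AA×Aa, or Aa×Aa if minor allele frequency exceeds 0.37. Count calls contradicting each type, a measure not yet verified by independent genotyping, at quality cutoffs giving equal numbers of segregating calls. If one caller has several times more AA×AA SNPs, discard those sites or use the other.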